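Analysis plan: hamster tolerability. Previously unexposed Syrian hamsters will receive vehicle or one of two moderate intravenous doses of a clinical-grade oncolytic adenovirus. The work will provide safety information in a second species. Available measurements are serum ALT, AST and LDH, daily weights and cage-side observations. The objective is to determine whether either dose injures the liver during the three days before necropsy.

The usual approach is to test serum only at necropsy, which misses any injury that has already resolved. In mice, capsid-associated loss of liver macrophages (Kupffer cells) can be accompanied by enzyme elevations that vanish within two or three days. Sampling only early would instead miss the potentially severe damage linked to viral gene expression.

We will therefore sample all arms twice, provisionally at 12 and 72 hours. Each enzyme will be analyzed separately at each time by one-way ANOVA, with Dunnett's comparisons to vehicle. An elevation at either time will count as a finding, even if the other sample is normal. LDH is nonspecific and will not by itself establish Kupffer cell death. Weights, clinical signs and particle doses will accompany the results, and predefined humane endpoints will apply.

The mouse evidence is limited and inconsistent between laboratories, and hamsters may behave differently. A preliminary vehicle-controlled series at 6, 12, 24, 48 and 72 hours, staggered across animals to limit blood loss, will check the schedule. The final design will retain an early and a late collection.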